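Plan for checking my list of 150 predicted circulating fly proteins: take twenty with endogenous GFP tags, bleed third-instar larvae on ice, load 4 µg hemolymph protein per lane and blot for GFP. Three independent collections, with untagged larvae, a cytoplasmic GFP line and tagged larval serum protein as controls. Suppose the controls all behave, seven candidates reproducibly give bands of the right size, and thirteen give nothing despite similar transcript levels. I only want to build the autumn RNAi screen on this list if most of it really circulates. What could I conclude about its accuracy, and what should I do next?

Seven bands of the right size in three collections are good evidence of circulation. Untagged larvae exclude antibody cross-reaction, and the clean cytoplasmic GFP control argues against leakage from torn tissue or broken hemocytes. The tagged serum protein shows that a circulating fusion survives collection and blotting.

That positive control, however, differs from the candidates in abundance. Larval serum proteins make up much of the protein in third-instar hemolymph, so a 4 µg lane may contain hundreds of nanograms of the control. A signaling protein present at one part per million by mass would contribute four picograms, which an ordinary GFP blot could easily miss. Every control could therefore behave while truly circulating candidates remain invisible.

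Similar transcript levels do not make the seven a sensitivity standard for the thirteen. Hemolymph concentration also depends on translation, secretion, capture by tissues and clearance, which together can separate equally transcribed products by orders of magnitude. Tag cleavage or interference with secretion is a further risk, and would also cause an undercount.

Seven of twenty, or 35%, is thus a lower bound for the tested set, extending to the 150 only with wide sampling uncertainty and only if the tagged lines are representative. The thirteen are unresolved, and the result fits both a mostly wrong list and a mostly right one. Repeating the same blot would not separate those possibilities.

The next step is to retest the thirteen by GFP immunoprecipitation from a much larger pool of cell-free hemolymph. Carry the existing negative controls through the enrichment, since it also concentrates leaked protein, and spike a GFP dilution series into untagged hemolymph to establish the detection limit. If enough candidates appear to give a clear majority, around fifteen of twenty, build the screen on the list. If few appear despite sensitivity in the range expected for scarce signals, restrict it to validated candidates. An intermediate count or poor sensitivity would also favor that narrower screen, but would not show the list to be wrong.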